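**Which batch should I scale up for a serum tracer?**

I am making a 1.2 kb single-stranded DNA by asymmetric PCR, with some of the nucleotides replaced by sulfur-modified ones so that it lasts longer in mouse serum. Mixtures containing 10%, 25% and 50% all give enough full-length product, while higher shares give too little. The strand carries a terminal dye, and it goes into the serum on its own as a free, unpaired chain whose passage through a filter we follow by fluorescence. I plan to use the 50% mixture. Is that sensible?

**Best answer:** The usual approach is to use as much α-thio-dNTP as the polymerase will accept, and its flaw is that a good PCR yield says nothing about whether the product can fold. That matters when the strand is the scaffold of a wireframe origami. Folding suffers at around 35% and is poor at 50%, and misfolded particles degrade readily, so such scaffolds are best made with about 15–20%.

Your strand, however, is used as a free, unpaired chain. It has no staples to bind and no shape to reach, so that limit does not apply. Go ahead with 50%, the highest share that gives you enough material.

For 200 µM of each nucleotide in total, mix 100 µM normal dNTP with 100 µM α-thio-dNTP for all four bases. Gel-purify the full-length strand and pool reactions as needed. Protection will not be complete, so incubate some in your serum beside an unmodified strand, and confirm on a denaturing gel that it lasts as long as your filtration takes.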